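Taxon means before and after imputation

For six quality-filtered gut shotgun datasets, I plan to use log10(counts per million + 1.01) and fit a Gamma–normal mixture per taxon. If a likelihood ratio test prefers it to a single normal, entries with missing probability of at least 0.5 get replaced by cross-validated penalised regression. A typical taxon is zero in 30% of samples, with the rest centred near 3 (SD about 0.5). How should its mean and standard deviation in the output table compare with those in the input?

On this scale, a zero becomes log10(1.01), or about 0.004. A typical input taxon therefore has 30% of its values in a spike near zero and 70% in a group centred on 3. Its mean is about 2.1. Its variance is the within-group part, 0.7 × 0.25, plus the between-group part, 0.3 × 0.7 × 9, giving about 2.07 and a standard deviation of about 1.44. Most of the spread comes from the gap between the groups.

The likelihood ratio test should strongly favour the mixture, with the Gamma component taking the spike. The 0.5 cutoff is arbitrary, but it would matter only if many entries had intermediate missing probabilities. Here the zeros lie six standard deviations below the normal component, so their probabilities will be near one and those of nearly all other entries near zero. Moving the cutoff to 0.3 or 0.7 would change very little, except for rare taxa whose components overlap.

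The regression learns from the retained values, so its predictions should centre near 3. Penalisation makes them less variable than real observations. If every replacement were exactly 3, the output standard deviation would be the square root of 0.7 × 0.25, or about 0.42. If the replacements varied as much as the observed values, it would be 0.5. Some zeros may be true absences, which affects biological interpretation but will not stop this procedure from filling them.

The mean should therefore rise from about 2.1 to roughly 3, and the standard deviation should fall from about 1.4 to roughly 0.45, around a third of its starting value. That direction should hold across all six datasets, with little change for taxa that have few zeros. The shift follows from replacing the zeros and does not itself show that the output is more accurate.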